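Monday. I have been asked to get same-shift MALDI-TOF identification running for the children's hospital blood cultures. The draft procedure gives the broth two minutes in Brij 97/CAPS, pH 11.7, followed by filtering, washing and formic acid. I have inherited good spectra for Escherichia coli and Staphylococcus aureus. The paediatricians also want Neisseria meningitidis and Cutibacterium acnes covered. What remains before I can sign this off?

I am tempted to let one Gram-negative and one Gram-positive represent everything, but walls do not reliably predict buffer tolerance. C. acnes may fail entirely and meningococci often, reportedly because they lyse and are lost on filtering. Formic acid cannot restore lost material.

Reports are sparse and mixed, so I need my own check. Under appropriate containment, I will process each target from seeded bottles containing blood, alongside E. coli, and confirm that its colonies identify. Any species that repeatedly fails only the direct preparation will be identified from subculture of untreated broth.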